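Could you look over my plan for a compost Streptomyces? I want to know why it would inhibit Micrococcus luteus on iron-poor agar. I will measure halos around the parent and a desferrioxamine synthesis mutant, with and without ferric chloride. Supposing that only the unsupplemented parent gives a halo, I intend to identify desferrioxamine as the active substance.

Desferrioxamine may be responsible, since siderophores often inhibit by withholding iron. However, iron represses siderophore synthesis, so your supplement does not independently confirm your mutant. In Pseudomonas putida W15Oct28, the equivalent tests point to pyoverdine even though it cannot explain the antagonism alone. That does not establish the same problem in Streptomyces, but it warrants a direct check.

1. Keep the mutant comparison, which tells you whether the gene is needed.
2. Measure how much desferrioxamine the parent releases into the agar, and obtain the same form pure and iron-free.
3. Apply that amount to your Micrococcus lawn on the same medium, by itself and beside the mutant. Include iron-loaded compound and a solvent blank.
4. Credit iron withholding if the compound recreates the halo by itself and the loaded form does not.
5. Otherwise, fractionate parent and mutant cultures side by side and assay everything. A halo appearing only beside the mutant calls for tests of growth rescue, signalling and synergy.

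Describe the halo as requiring the gene and low iron, and withhold the compound's name until a realistic dose reproduces it.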